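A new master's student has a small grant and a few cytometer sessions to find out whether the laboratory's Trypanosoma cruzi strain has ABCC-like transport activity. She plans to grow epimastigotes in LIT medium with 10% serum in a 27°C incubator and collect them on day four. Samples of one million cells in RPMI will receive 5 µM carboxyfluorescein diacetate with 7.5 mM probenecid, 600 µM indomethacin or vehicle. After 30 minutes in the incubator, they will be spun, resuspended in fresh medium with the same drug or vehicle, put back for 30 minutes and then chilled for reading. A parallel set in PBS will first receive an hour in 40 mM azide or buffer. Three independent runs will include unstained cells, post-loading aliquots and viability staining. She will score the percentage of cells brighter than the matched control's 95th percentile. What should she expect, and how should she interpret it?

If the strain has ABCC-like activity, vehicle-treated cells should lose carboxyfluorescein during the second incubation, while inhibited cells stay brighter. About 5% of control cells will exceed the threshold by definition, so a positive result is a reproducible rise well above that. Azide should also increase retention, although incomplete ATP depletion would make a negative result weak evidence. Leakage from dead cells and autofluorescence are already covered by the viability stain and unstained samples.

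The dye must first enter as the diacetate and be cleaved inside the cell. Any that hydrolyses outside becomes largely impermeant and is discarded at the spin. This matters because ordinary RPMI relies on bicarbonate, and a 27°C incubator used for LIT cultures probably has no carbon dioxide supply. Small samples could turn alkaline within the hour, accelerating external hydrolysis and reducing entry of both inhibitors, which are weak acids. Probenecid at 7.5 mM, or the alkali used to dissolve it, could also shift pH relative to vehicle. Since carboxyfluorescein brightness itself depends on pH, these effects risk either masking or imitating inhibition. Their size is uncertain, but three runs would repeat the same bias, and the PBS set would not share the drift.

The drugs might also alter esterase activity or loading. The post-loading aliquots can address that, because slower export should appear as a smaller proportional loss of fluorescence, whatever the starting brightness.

That guards against a false positive, but could a working pump give almost no signal? The assay inherits its temperature from the culture incubator, and slow export would leave controls nearly as bright as inhibited cells. How much this matters had to be measured in these parasites, and the evidence so far is limited. Responses to these drugs and azide tend to be small at 27°C and severalfold greater at 37°C, probably because warmer controls clear dye faster. Her strain may differ, which a side-by-side comparison in her first session would reveal.

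She should therefore carry out loading and efflux at 37°C alongside 27°C, with matched controls and her planned viability staining at each. For the drug arms, she should use HEPES-buffered RPMI adjusted to the same pH after additions. If live cells keep more of their starting fluorescence with both inhibitors and azide, she has support for energy-dependent, ABCC-like export. A weak response at the growth temperature should be expected and cannot exclude it.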